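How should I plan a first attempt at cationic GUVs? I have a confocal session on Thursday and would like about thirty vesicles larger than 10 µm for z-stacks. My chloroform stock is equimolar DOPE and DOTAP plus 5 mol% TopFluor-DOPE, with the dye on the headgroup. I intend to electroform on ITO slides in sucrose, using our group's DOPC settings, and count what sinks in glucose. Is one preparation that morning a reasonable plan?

Start earlier in the week, and do the swelling at 3 ± 1 °C. With that stock, your DOPC settings will leave you with no GUVs on Thursday. Turning up the voltage and frequency on plasma-cleaned slides won't rescue an uncooled run either, as you get only a handful of multivesicular objects that stay afloat.

Put 15 µL of roughly 1 mg/mL lipid on nitrogen-plasma-cleaned ITO and give it 15 minutes under vacuum. Close the chamber with a 1 mm spacer, add 150 mM sucrose, and chill it. Run it cold for three hours, with both frequency and amplitude above what you use for DOPC.

For viewing, coat glass with 1 mg/mL avidin for 10 minutes and let the vesicles sink onto it through osmotically matched glucose for 30 minutes at 20 °C. Bright rings on membranes that don't visibly flicker are normal.

Use the spare days to nudge the amplitude up from run to run, then make Thursday's batch at the setting that delivers your thirty.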